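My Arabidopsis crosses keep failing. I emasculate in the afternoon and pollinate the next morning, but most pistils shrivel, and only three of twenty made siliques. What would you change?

Shrivelling usually means the pistils were damaged or dried out, so I'd change the emasculation first. Your timing is reasonable.

1. Use the largest closed buds, with white just showing, on a young, well-watered main stem. Smaller buds often die. Keep two or three, and remove the other buds, flowers and siliques.
2. Work under a dissecting microscope with fine forceps, without gripping the pistil or bending its stalk. Remove all six anthers, leaving any sepals and petals that aren't in the way.
3. Cover the buds loosely with cling film, and keep them at 20 to 22°C, away from fans.
4. Pollinate when the stigma looks fuzzy, even if that takes two days. Squeeze a freshly opened flower at its base, dab until you see yellow pollen on the stigma, and repeat the next day.

Next round, leave five emasculated buds unpollinated and give five wild-type pollen. If the unpollinated ones shrivel within two days, handling or drying is still the problem, while any that set seed were emasculated too late. If only wild-type pollen works, suspect your donor and reverse the cross. If untouched flowers also set poorly, check for heat, drought and thrips.

Successful pistils lengthen within three days. Keep your three siliques, too, as they may hold all the F1 seed you need once you've confirmed it by genotyping.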